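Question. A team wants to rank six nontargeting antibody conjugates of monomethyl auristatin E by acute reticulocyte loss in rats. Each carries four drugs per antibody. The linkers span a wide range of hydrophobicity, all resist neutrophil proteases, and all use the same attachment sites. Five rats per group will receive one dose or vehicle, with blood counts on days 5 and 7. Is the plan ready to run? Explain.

Model answer. Yes, although the short observation period needs justifying. An early deadline can make a slowly developing effect seem absent, provided that the effect being sought is in fact slow.

With these conjugates, that danger arises when testing linker cleavage by neutrophil proteases. The resulting marrow injury seems to be cumulative, so a cleavable linker can look as harmless as a matched resistant one after a single dose. Such a comparison calls for four weekly doses, read on days 22 to 29.

Here every linker resists those proteases. What varies is hydrophobicity, and what is wanted is acute reticulocyte loss, which appears to track that property and shows within four to seven days. The sampling therefore covers the relevant period. The team should give the single dose, count on days 5 and 7, and rank the conjugates against vehicle.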